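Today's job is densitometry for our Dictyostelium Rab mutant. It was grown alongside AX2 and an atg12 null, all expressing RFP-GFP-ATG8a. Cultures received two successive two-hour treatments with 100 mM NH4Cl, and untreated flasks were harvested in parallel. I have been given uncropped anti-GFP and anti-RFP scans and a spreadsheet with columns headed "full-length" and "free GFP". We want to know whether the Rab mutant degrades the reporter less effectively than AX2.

I need a column for RFP-GFP, around 54 kDa. Under these conditions, cleavage can remove ATG8a without ever separating the fluorophores. Dismissing that band as an intermediate could leave me with zeros for all three strains and hide a defect.

I'll confirm that it appears on both scans and weakens in the atg12 null. Using anti-GFP intensities minus background, I'll then compare treated lanes by RFP-GFP / (RFP-GFP + full-length). Free GFP gets added to top and bottom only if present and autophagy-dependent. A blank at 27 kDa would not mean the experiment failed.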